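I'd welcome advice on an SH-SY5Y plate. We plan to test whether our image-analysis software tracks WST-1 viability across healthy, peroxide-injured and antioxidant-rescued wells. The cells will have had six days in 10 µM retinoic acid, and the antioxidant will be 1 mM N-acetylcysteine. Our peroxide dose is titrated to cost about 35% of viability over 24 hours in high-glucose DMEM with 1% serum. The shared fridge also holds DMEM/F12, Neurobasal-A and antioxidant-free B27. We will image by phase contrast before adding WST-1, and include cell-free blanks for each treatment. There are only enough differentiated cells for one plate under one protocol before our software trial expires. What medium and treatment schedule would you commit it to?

Your plate has to produce three distinguishable levels of viability for the software to follow. It does not have to explain how the rescue works, and your most valuable asset is a peroxide dose that already gives partial injury.

That dose belongs to the medium it was titrated in. Pyruvate consumes peroxide, while iron and supplement proteins alter its toxicity, so moving to DMEM/F12 or Neurobasal-A with B27 could erase or exaggerate the injury. A neuronal medium might suit longer culture, but these cells should tolerate a day in 1% serum. Any pyruvate in your DMEM is already accounted for, provided the formulation stays the same.

Leaving N-acetylcysteine in with the peroxide allows direct scavenging. That would muddy a claim about cellular protection, but here it helps produce the rescued wells you need. Washing it out beforehand would make rescue less dependable, and 1 mM is unlikely to overwhelm the buffer or harm the cells.

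The interference that matters is at readout, because residual thiol can reduce WST-1 and mimic viability. A medium change should remove most of it, and your blanks will show what remains. That change could dislodge injured cells, so the images should follow it.

I would commit to the exact high-glucose DMEM used for titration, with 1% serum, keeping cell density, well volume and retinoic acid handling as they were then. After day six, move all wells into it and give the rescue wells 1 mM N-acetylcysteine for one hour. Add freshly diluted peroxide to the injury and rescue wells without washout, give healthy wells vehicle, and incubate for 24 hours. As the one added precaution, gently replace the medium in every well, blanks included, then image and add WST-1. I am confident this is the best use of the plate and expect clear rescue, though the injury may be milder than 35% if you titrated on undifferentiated cells.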